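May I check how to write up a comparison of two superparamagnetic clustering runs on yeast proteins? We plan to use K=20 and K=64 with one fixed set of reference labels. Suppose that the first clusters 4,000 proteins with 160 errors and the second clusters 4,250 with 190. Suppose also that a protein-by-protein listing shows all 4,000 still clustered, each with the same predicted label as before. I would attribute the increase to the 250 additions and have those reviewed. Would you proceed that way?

Yes. Totals alone can mislead, because a rerun is free to relabel proteins that were already clustered. That is where most added SCOP errors arise when PDB sequences go from K=20 to all neighbours. Your listing answers that concern directly, since none of your original proteins is lost or relabelled.

With the same predictions and the same reference, those 4,000 proteins must still contribute exactly 160 errors. The remaining 190 − 160 = 30 belong to the 250 additions. Their error rate is 30/250, or 12%, compared with 160/4,000, or 4%, for the original set. This accounting holds whatever makes the additions harder to classify.

In the write-up, give both rates, say that the original labels were unchanged, and note that coverage rose by 250 proteins, of which 220 were labelled correctly. You have no deterioration in the earlier assignments to repair, so there is no need to rebuild the clustering for this comparison. Attribute the thirty extra errors to the additions and send those 250 proteins for review as planned.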